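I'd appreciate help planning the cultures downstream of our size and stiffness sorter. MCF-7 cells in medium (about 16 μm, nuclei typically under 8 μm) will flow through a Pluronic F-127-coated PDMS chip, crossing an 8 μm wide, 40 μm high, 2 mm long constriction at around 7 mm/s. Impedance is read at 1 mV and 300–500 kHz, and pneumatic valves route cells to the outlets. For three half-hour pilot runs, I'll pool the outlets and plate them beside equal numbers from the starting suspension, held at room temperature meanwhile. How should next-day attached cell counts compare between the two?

The first question is whether the squeeze damages the cells. A 16 μm cell has a volume of roughly 2,100 μm³. Confined to 8 μm in width but free to spread within the 40 μm height, it becomes a disc about 20 μm across. This needs roughly 15% more surface, well within the reserve held in membrane folds, and the nucleus passes with little compression. Transit takes about 0.3 s at a wall shear stress of roughly 5 Pa. Deliberate mechanical poration generally uses speeds tens of times higher or more, so substantial killing is unlikely.

The remaining exposures are also mild. A 1 mV signal is hundreds of times below the membrane voltage needed for electroporation, and traces of shed Pluronic should not prevent attachment in ordinary serum-containing medium. Half an hour at room temperature is well tolerated and is shared by the control.

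The tighter constraint is the amount collected. A cross-section of 320 μm² at 7 mm/s carries roughly 0.13 μl per minute, or 4 μl per run. At an assumed million cells per ml, that is about 4,000 cells, and fewer if they settle at the inlet. Outlet ports and tubing can hold that entire volume. This limits yield, but it would bias the comparison only if the number plated were inferred from the input concentration or impedance events instead of from cells actually recovered.

With equal recovered numbers plated, next-day attached counts should be about the same for sorted and unsorted cells, with any small deficit probably within counting scatter. Pooling the outlets removes selection by the sorting gate. The cultures should be planned around a few thousand cells per run: flush the outlets with medium, count the recovered cells, and seed matched numbers in equal volumes in 96- or 384-well plates.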